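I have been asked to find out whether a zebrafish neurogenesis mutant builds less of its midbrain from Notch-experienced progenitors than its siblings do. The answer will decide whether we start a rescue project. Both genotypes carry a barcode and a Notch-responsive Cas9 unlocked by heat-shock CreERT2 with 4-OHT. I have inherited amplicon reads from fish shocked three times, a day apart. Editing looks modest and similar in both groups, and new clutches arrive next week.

Before I call the genotypes alike, I need unedited to mean something. Three distant shocks do little more than one, probably because CreERT2 appears too briefly to recombine most cells. These reads may mainly reflect poor unlocking, which would shrink any real gap. Dense pulsing could move brain editing from about a fifth to most barcodes.

So I'll induce both genotypes together in the new clutches. They get 37°C for 35 minutes at 8 hours, then a night in 10 µM 4-OHT at 28.5°C. At 24 hours I'll tube them individually in 100 µl of the same solution. The essential part is sixteen thermocycler repeats of 25 minutes at 37°C and 45 at 28.5°C. I'll disable the lid heater and change the drug after repeat four. Around 48 hours they get four hours of drug in dishes, then a wash.

I expect longer deletions, so I'll keep small amplicons and compare unmappable fractions between genotypes. The schedule seems well tolerated but is lightly validated. I want day-six survival and sequences from single-shock and drug-free cycled siblings before I advise on rescue.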